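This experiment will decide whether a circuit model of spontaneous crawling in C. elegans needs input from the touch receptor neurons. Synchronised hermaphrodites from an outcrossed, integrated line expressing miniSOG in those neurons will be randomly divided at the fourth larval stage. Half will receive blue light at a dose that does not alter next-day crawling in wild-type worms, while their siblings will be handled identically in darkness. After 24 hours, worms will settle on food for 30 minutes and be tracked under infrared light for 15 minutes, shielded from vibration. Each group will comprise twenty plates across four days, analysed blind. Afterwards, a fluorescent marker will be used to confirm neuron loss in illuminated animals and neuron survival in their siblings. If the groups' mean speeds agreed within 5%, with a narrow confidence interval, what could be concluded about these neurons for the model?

Agreement within 5% with a narrow interval would be a real finding about speed, provided I calculate the interval across plates and allow for days. Random division and blind analysis leave little room for selection bias. The wild-type light test makes it unlikely that illumination changes crawling enough to cancel an effect of ablation, and infrared tracking, settling time and vibration shielding limit unwanted stimulation. The marker would rule out a failure to kill the neurons.

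The inference also requires the dark siblings to have working touch neurons, and the marker shows only that those cells are present. These worms have carried an integrated miniSOG array throughout development. Heavy expression of a foreign protein, extra promoter copies competing for transcription factors, or stray light during rearing could impair the neurons without killing them. Outcrossing removes unlinked mutations, but leaves the array and its insertion site. The wild-type light test says nothing about this, because those animals lack the transgene.

If the neurons were already largely silent, illumination would remove cells that contributed little, and the groups would crawl at the same speed whether or not normal worms use that input. More plates would only make the misleading agreement more precise. This possibility deserves attention because mutants defective in gentle touch tend to be lethargic, which gives me some reason to expect an effect. Both groups could be equally sluggish, and I would then delete a real input from the model.

I do not know that the line is impaired, and it may well be healthy, but the stated result alone would show only that killing these neurons does not change mean speed in this line. Before dropping the input, I would compare dark-reared siblings with wild-type worms, blind, for both gentle-touch responses and baseline speed. If both were normal, I would be reasonably confident in omitting it from a model of mean speed on food, allowing that a day's compensation remains possible. Until then, the input stays.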